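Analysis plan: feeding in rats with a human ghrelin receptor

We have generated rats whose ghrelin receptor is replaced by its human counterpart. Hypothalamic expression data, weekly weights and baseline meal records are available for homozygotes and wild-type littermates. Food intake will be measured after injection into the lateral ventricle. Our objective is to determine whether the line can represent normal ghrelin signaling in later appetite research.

Compare the genotypes at two doses of rat ghrelin, one near the minimum that reliably stimulates wild-type feeding and one about five times higher. A conventional dose chosen for a robust effect is insufficient, because a less sensitive receptor may reach the same plateau even with its natural ligand.

A wild-type pilot in threefold steps will fix the amounts. For humanized mouse MC4R, about 40 pmol of central α-MSH can expose a weakness that 200 pmol conceals, but those figures have limited support and do not transfer to ghrelin.

Each rat will receive vehicle and both doses on separate days in balanced order. Intake will be divided by its own baseline and modeled with genotype, dose and their interaction, with rat as a random effect. The interaction is the primary test.

A deficit restricted to the lower dose will be interpreted as reduced sensitivity. Failure at both will prompt a potent synthetic agonist challenge and trafficking checks. We will raise the lower dose if littermates do not respond, and reduce it before claiming equivalence if all responses are maximal.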